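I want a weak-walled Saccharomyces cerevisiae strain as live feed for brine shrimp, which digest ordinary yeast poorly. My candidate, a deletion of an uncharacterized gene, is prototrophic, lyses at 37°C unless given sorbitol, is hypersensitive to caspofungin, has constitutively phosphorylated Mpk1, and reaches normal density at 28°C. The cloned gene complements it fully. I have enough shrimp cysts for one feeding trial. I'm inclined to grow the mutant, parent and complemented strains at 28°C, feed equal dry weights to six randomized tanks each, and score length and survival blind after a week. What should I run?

The wall defect looks real, and full complementation ties it to the deletion. Prototrophy removes worries about auxotrophic markers affecting nutrition, and normal density at 28°C means I can grow enough. Equal dry weights, randomized tanks and blind scoring should give a fair comparison. What I have not shown is that the cells will be easier to digest when the shrimp meet them.

All my evidence of fragility comes from heat or drug stress. Sorbitol rescues the lysis by osmotic support, and the salt water in the tanks will supply roughly comparable osmolarity. That makes premature bursting and fouling less likely, but it also means I cannot count on turgor to rupture a slightly damaged cell. The shrimp's enzymes will have to get through the wall.

Phosphorylated Mpk1 is more than a marker of damage, too. It drives repair, including extra chitin and wall proteins, and that compensation may be why the mutant grows so well at 28°C. Caspofungin sensitivity shows dependence on glucan synthesis, but says little about the outer mannoprotein layer, which is the likely barrier to digestion. My mutant could therefore be fragile at 37°C yet no more digestible than its parent, or even less so. I cannot predict which, and the three feeding groups would tell me only after the cysts were gone.

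Before hatching anything, I will grow all three strains at 28°C, hold them in tank water for a normal feeding interval, and compare their lysis by Zymolyase in a common buffer, with no-enzyme controls. I will omit reducing agent, which would open the very layer I want to test. This is only a proxy for the gut, but if the mutant lyses clearly faster than both controls, I will run the trial as designed. Otherwise, I will save the cysts for a better candidate.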